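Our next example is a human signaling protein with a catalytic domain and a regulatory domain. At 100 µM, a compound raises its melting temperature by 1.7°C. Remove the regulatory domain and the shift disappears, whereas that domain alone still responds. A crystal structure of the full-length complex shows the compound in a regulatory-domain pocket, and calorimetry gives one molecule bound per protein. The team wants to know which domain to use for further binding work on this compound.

Most of you would begin by choosing the domain that the shift follows, and here you would be right.

Think about when that reasoning gets us into trouble. If a degree or two of stabilization is our only evidence, it might reflect weak sticking to a hydrophobic surface. A detergent can do that too, and can lose its effect when the surface is cut away. In that position we would run detergent at the compound's concentration on every construct and insist on independent evidence of saturation. Experience with detergents is mixed, with shifts in both directions, so you would check your own protein's response.

But look at what this team already has. The structure places the compound in a pocket, and calorimetry shows one-to-one binding in solution. The site is established without leaning on the melts, and this decision needs no extra detergent experiment.

So proceed normally. Subtract each construct's vehicle melting temperature from its value with compound, estimate the uncertainty from replicates, and report that the truncations agree with the structure. Then use the regulatory domain.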